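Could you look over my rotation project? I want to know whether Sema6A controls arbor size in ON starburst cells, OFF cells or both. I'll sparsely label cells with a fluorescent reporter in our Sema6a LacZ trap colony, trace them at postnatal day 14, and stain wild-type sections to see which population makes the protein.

Add a germline deletion, confirm protein loss by western blot, and trace it beside matched wild types. Your trap shows the ON defect but leaves OFF cells looking normal, probably through residual function. Deletion cuts OFF arbor area almost in half, though that contrast isn't from a matched comparison.

Staining can reinforce the mistake by missing OFF-cell protein. Image whole cell bodies, including the dendrite side, and check across development with a tagged allele or single-cell sequencing, both of which detect OFF-cell expression. Let the deletion decide which cells need Sema6A.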